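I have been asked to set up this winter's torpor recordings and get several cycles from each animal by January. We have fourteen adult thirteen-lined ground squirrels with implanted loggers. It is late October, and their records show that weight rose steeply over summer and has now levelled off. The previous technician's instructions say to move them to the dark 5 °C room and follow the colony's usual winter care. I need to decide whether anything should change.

These traces arise as an animal cools into torpor and periodically rewarms itself. In Syrian hamsters, which hibernate facultatively, plentiful food delays that for about three months, so I would consider three weeks of cold followed by daily rations falling through 10 and 5 to 3 g. But mine are ground squirrels, obligate hibernators that follow an annual rhythm and live on body fat. They have fattened and the season is right, so they need no shortage to prompt them. I will follow the existing instructions, with routine welfare checks.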